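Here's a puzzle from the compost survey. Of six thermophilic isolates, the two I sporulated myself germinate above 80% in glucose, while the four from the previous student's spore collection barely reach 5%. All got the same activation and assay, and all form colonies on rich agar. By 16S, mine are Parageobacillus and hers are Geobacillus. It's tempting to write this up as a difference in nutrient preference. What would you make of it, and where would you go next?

I wouldn't call it nutrient preference yet, because genus is completely confounded with who made the spores. If you heat activated, check whether she purified with ethanol. Either treatment activates these spores, but ethanol followed by boiling can nearly abolish glucose germination. Sporulation conditions and storage can also change germination, and colonies on rich agar could come from a small viable minority.

- Check her stocks by phase contrast, and compare colony counts with chamber counts. Phase-dark spores or poor recovery would suggest deterioration.
- Sporulate all six side by side, ideally in three independent batches, with identical water washes and storage time.
- Test glucose, rich medium and buffer alone, including her old stocks with and without heat. Strains may differ, so split fresh batches into untreated, ethanol only, heat only and ethanol then heat.

If her strains now respond to glucose, it was the preparation. If they respond only to rich medium, screen other sugars and amino acids, and if neither works, vary the activation. With six isolates, I'd report any lasting difference at strain level.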